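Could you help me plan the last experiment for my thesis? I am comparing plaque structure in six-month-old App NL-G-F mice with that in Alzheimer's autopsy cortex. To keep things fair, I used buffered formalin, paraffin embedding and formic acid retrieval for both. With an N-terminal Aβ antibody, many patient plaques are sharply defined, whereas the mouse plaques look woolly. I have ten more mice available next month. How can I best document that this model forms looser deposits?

Use those mice to find out whether the woolliness survives a change of fixative. Identical protocols do not guarantee equal preservation. Human plaques tolerate this handling, but paraformaldehyde followed by formic acid can make knock-in plaques look diffuse, and formalin probably does too.

1. Mix Davidson's fluid from 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. It gives solid plaques in your line.
2. Perfuse with saline and immediately immerse the brains for one day. In a few mice, put one hemisphere in your formalin instead.
3. Embed, cut at about 6 µm, dewax and apply 98% formic acid for four minutes.
4. Repeat the N-terminal stain and double-label Aβ38 and Aβ42, since Aβ42 alone can hide the effect. Check cores with thioflavin S on adjacent sections without acid.
5. Compare edges and Aβ38 between hemispheres at identical settings.

The evidence is only qualitative, which makes your paired halves important. Anything that changes with fixative cannot be called a species difference. Until you know, describe the woolly appearance as possibly artefactual.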